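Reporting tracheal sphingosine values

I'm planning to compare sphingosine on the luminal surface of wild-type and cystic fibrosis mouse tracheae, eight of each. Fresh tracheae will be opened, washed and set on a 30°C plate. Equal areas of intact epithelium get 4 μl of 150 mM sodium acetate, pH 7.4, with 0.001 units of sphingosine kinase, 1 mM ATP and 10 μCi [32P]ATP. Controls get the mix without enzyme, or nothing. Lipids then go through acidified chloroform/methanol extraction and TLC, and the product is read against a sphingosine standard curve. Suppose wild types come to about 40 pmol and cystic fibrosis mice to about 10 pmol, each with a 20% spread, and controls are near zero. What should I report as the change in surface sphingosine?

I first wonder whether the label stays outside, since living epithelium could take up the kinase. But the enzyme is a large protein and ATP is highly charged, so neither readily crosses intact membranes. Endocytosis at 30°C should capture only a tiny fraction of the drop and leave it inside vesicles. To explain a 30 pmol gap, that fraction would have to make most of the product, which I find implausible. The near-zero enzyme-free control also excludes appreciable labelling by the tissue's own kinases.

Could the buffer or handling open the cells? Sodium acetate at 150 mM is roughly isotonic. A little enters as acetic acid and may mildly acidify the cytosol, but it won't permeabilise membranes, provided the drop doesn't dry. Acidified chloroform/methanol does release internal sphingosine, but it simultaneously stops the kinase, so that pool stays unlabelled.

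I also consider surface enzymes consuming ATP or product. The drop contains 4 nmol of ATP, a hundred times the larger signal, which leaves considerable margin. Some loss could lower absolute recovery against the standards, but creating this difference would require fourfold poorer recovery in cystic fibrosis tissue, and I see no reason to expect that.

I would report about 75% less surface sphingosine in cystic fibrosis tracheae, a fourfold reduction from 40 ± 8 to 10 ± 2 pmol per assayed area, with eight mice per group. Treating the spreads as standard deviations, the 95% confidence interval is roughly a 69 to 80% reduction. I would describe the measurement as kinase-accessible luminal sphingosine.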